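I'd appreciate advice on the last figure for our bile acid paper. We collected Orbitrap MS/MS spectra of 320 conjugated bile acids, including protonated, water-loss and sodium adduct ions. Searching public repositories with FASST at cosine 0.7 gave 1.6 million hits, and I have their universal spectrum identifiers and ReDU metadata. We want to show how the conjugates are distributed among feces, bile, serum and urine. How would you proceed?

Put most of your effort into recalculating all 1.6 million scores from raw spectra. FASST works with reduced peak lists, which probably conceal evidence against a match. Your conjugates share prominent fragments, so be prepared to lose most hits, possibly around nine in ten. That scale may not carry over to your library, and only rescoring will tell you. Browsing mirror plots cannot weed out so many errors.

Begin by resolving each identifier to its original scan. Keep failures in a separate, uncounted list.

Next, compare the complete query and hit spectra, assigning peaks one-to-one within 0.02 Da for high-resolution scans. Apply the same intensity scaling to both and take cosine = Σ(aᵢbᵢ)/√(Σa² × Σb²). Sum over assigned pairs in the numerator and over all peaks, assigned or otherwise, in the denominator.

Retain hits exceeding 0.7 with three or more shared ions, adjusting after you inspect plots near the boundary. Your sodium adducts may yield just two ions and will need manual attention. Log the proportion retained for each query, because some conjugates may lose far more than others and no common multiplier can fix that.

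Then run your own library against established reference collections with those thresholds, disregarding putative annotations. Label each match as the same compound, an equivalent ion such as a water loss, an isomer, or a different structure. Give the percentage of retained hits from queries in the latter two groups. Since only known structures are covered, present it as a floor on ambiguity, never as a false discovery rate.

Finally, bring in ReDU and draw the figure, stating whether it shows spectra or samples. Compare it with the unrescored version, and see whether Orbitrap datasets drive the pattern. A blank for urine does not establish absence. Treat the remaining matches as putative, and test your headline conjugates against standards under identical conditions, with retention times agreeing within 0.1 minutes.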